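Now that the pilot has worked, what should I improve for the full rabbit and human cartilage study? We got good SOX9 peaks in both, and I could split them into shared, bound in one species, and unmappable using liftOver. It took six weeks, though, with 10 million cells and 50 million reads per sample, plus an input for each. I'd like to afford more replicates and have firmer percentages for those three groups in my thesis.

I'd trade depth for biological replicates, aiming for three or four donors and rabbits, matched for cartilage site and maturity.

- Subsample the pilot to 10, 20 and 30 million reads. If the strong peaks hold, 20 to 25 million per sample should do.
- Use one pooled input per species and chromatin batch, provided shearing is consistent.
- Test 2 and 5 million cells against the pilot before committing scarce tissue. CUT&RUN can work with 100,000 to 500,000 cells and 5 to 10 million reads, but switch only if cells are limiting and it recovers your pilot peaks.
- Bank fixed pellets, then process both species together with one antibody lot, which saves weeks and balances batch effects.

The percentages will depend as much on analysis as on replication. Lift 200 bp summit windows from reproducible peaks in both directions, with minMatch at 0.1, and flag those that don't map back as ambiguous. Call a site bound in one species only when the orthologous region has clearly lower read signal, because narrowly missed peaks inflate that group.

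Replicates won't fix the unmappable fraction, which liftOver alone probably overstates because its chains miss regions that other aligners find. Query the peaks against an independent multispecies alignment too, such as Ensembl EPO, and call them unmappable only if both fail. Spot-check flanking gene order for rescued peaks, since some may be false. Use a recent rabbit assembly, matched between sources, and check for gaps.

For the thesis, show how the percentages move across thresholds and when each replicate is left out. Include overlap between individuals of the same species, which shows how much sharing you could realistically detect.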